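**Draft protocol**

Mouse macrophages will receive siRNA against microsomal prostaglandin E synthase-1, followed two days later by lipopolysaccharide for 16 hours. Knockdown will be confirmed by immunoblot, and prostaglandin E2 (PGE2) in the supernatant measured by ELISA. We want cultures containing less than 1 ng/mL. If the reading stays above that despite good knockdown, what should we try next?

**Comments**

The pass mark treats everything the assay registers as a single compound. Totals of that kind run high when something else feeds into them, especially once the intended component becomes scarce.

Exercise physiologists encounter this when they score water retention as drink minus urine. Water lost in stool is booked as retained, flattering poorly absorbed drinks.

Here the misbooked material would be other prostaglandins, whose synthesis continues and may even increase when one branch is blocked. You could reject a successful knockdown and waste weeks on stronger ones.

In activated macrophage supernatants, a PGE2 ELISA can overestimate, probably by detecting other cyclooxygenase products. Laboratories disagree about this, so verify it before changing the siRNA. Indomethacin cannot decide the matter, because it suppresses the related lipids too.

1. Snap-freeze paired cell-free aliquots from control and knockdown cultures.
2. Add 2–3 ng of deuterated PGE2-d4 per mL to one of each pair before extraction.
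3. Quantify by liquid chromatography with tandem mass spectrometry, confirming with standards that PGD2 and PGE2 separate.
4. Compare with ELISA separately for each treatment, and judge the 1 ng/mL target by mass spectrometry.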